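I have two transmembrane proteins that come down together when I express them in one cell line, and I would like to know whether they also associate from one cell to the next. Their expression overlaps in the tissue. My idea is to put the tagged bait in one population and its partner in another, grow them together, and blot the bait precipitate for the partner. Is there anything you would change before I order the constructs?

Add a co-culture in which the bait cells also express the partner, while their neighbours express a version you can tell apart. A bait may have to assemble with partner in its own membrane before it can hold a copy from another cell. In that event your design could stay blank through any number of repeats.

Order two versions with different cytoplasmic tags, P1 and P2, and keep P2 out of bait cells. A day after transfection, combine the following, with bait and P2 levels matched:

- Bait cells with P2 cells test your original idea.
- Bait-plus-P1 cells with P2 cells test the added requirement.
- P1 cells with P2 cells reveal bead background.
- Bait-plus-P1 cells with empty-vector cells reveal antibody cross-reactivity.

Also grow the second pair separately and pool their lysates. After 48 hours of culture, precipitate the bait and calculate P2 divided by recovered bait. A positive must exceed the pooled lysates and the empty-vector sample, with clean beads. If only the second pair is positive, the result supports a need for partner on both sides. If the first is too, added P1 is unnecessary.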